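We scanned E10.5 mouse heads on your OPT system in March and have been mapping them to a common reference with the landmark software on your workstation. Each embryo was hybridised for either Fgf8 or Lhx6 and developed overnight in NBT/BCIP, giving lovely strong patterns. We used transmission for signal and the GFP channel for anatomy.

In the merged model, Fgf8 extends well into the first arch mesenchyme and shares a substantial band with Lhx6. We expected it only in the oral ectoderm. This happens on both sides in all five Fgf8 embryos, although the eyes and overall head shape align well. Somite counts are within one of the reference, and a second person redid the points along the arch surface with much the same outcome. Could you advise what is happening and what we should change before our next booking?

The likeliest cause is overdevelopment of the NBT/BCIP. Staining that looks lovely under a dissecting microscope is often too dense for OPT. The precipitate blocks the autofluorescence used for anatomy, hiding the arch surface just where you need landmarks. Ectodermal Fgf8 then tends to map into the mesenchyme and falsely overlap Lhx6. Both people would have landmarked the same false edge, while the eyes and head outline still aligned. Where almost no light gets through, a thin layer can also reconstruct as a thick band, and a similarly broadened Lhx6 domain adds to the overlap.

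You can check this with the March data. Look for nearly black arches in the raw transmission projections, then overlay the unwarped signal and anatomy. An already thick band or a dark gap in the anatomy points to stain density. If Fgf8 is thin until warped, the fault is in the local registration, probably because that surface is missing, and a stiffer warp anchored on clear, unstained features may help. Sectioning one stained head will show where the precipitate really lies.

Before your next booking, try Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, which leaves the surface visible. Choose a red dye to keep the GFP channel free, and omit glutaraldehyde to limit background. Wherever you keep NBT/BCIP, run a development series for each probe, checking every 15 to 30 minutes at first and stopping embryos at perhaps one, two and four hours. Aim for a pale to medium blue that you can still see through, then wash and postfix. Bring the range and a no-probe control, and reconstruct one of each before scanning the rest. Choose the strongest staining that leaves the arch outline intact in the GFP channel.

For the existing scans, try a higher signal threshold guided by the sections, and remap without landmarks in the darkened areas. That may recover the general position, but it cannot restore saturated data, so I would not report the shared band as coexpression. If the precise boundary matters, use two-colour fluorescent HCR with confocal imaging in the same embryo, since warped OPT data cannot reliably separate touching layers, even with tyramide detection.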